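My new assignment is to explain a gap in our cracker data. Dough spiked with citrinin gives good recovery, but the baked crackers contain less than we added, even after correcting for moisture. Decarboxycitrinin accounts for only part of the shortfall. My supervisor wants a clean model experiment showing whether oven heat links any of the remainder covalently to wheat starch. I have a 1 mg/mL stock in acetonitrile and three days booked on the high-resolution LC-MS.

Most people would first heat citrinin with methyl α-D-glucopyranoside and search for the ester. Both choices invite a false negative. For unknown reasons, that stand-in degrades citrinin while yielding at most traces of identifiable conjugates. Even with a suitable sugar, I should expect the intact ester's signal to be around a hundred times weaker than the main product's.

So my vials get starch, and my search subtracts CO₂ as well as water from citrinin plus sugar. The protonated targets are 369.1544 for glucose, 351.1438 for its further dehydrated form, 531.2072 for the disaccharide and, tentatively, 693.2600 for the trisaccharide.

On day one, I'll give three vials 100 mg soluble starch, 100 µL water and 200 µL stock each. They will evaporate overnight beside controls containing only starch or only citrinin.

On day two, the open vials get an hour at 140 °C. To release measurable pieces, I'll add 2 mL water and 100 µL heat-stable α-amylase, then hold at 95 °C for half an hour with occasional shaking. Next, 200 µL cooled supernatant goes into 800 µL acetonitrile. After 10 minutes at 15,000 g, I'll bring it to 40% acetonitrile with water and run reversed-phase LC with positive electrospray.

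Day three is for checking. Each candidate isomer must fall within 5 ppm, precede citrinin, be more than double the digested starch blank, and be absent from citrinin heated alone. I'll look for the 207.102 fragment too. My positive control is 20 µg citrinin heated dry with 200 µg glucose at 160 °C for 10 minutes. There, 351 should exceed 369, the reverse of starch, and ¹³C₆-glucose should move both up by 6.020 Da.

These checks matter because the assignments rest on little evidence and no NMR. Convincing peaks would support binding, but I can't assign the whole cracker shortfall to it.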